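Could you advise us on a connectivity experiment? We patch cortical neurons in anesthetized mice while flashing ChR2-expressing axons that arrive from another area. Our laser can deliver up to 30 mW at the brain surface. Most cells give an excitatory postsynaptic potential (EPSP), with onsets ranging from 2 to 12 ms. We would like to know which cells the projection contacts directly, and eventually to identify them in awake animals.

Stimulate at about 20 mW and apply 1 mM tetrodotoxin (TTX) to the surface on its own. At that power in vivo, monosynaptic EPSPs persist while relayed ones drop out. Copying the slice protocol would add 4-aminopyridine, a convulsant you should not need, and its micromolar TTX might leave deep neurons spiking.

Collect baseline responses to 2 ms pulses in a 400 µm spot. Add TTX, wait until current steps produce no spikes, and stimulate again. Score cells that still respond as connected, and the rest as lacking detectable direct input. In a subset, confirm that topical NBQX (20 mM) and AP5 (30 mM) remove the response, and inspect sections for local opsin-expressing somata.

After roughly 15 cells, find the baseline latency that best splits the two classes. Expect about 5 ms. Use it without drugs in awake animals at the same light settings, unless the classes overlap substantially.

Experience comes from mouse motor cortex, so test a known direct connection in your preparation. If it fails, examine illumination and expression before trying 4-aminopyridine.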